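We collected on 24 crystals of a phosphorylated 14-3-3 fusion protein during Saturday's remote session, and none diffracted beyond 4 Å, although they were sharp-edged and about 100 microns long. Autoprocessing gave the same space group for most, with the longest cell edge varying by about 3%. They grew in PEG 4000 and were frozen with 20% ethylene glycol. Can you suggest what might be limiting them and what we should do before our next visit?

My first suspect is cryoprotection, since a 3% spread in cell edge suggests that the crystals shrink unevenly during handling. A loosely packed lattice is a close second, and sharp edges don't exclude it.

To distinguish them, shoot a few untouched crystals at room temperature, in a sleeve or in the plate. Better diffraction implicates cryoprotection or cooling, while 4 Å again points to the crystals themselves.

1. For handling damage, make the cryoprotectant without diluting the mother liquor, add 2% extra PEG, and introduce ethylene glycol in 5% steps. Also try glycerol, PEG 400 and growth directly in cryoprotectant.
2. For loose packing, dehydrate by raising the reservoir PEG in 5% steps, leaving each overnight. This is especially promising if Saturday's smallest cells diffracted best.
3. For mixed phosphorylation, check the intact mass and isolate one species on a shallow anion exchange gradient.
4. For a flexible construct, trim any remaining tag and the 14-3-3 tail (to about residue 231 in sigma), then rescreen using your crushed crystals as seeds.

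Next visit, take four or five crystals per treatment and raster them with a small beam, because one end may be better. Start the cloning now as insurance. If nothing improves, crystallise truncated 14-3-3 with a twofold excess of synthetic phosphopeptide, which often gives much better resolution.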